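Fifteen minutes in lithium borohydride will bleach the green dye on an antibody, letting you stain a tissue section again. But attach a similar green dye to the replication label EdU, in the section's DNA, and the nuclei go on shining. We don't know why.

Now take the protein p53, bound to a short piece of DNA. Fix it lightly with a chemical that hardly reacts with DNA, and run it through a cold detergent gel. You would expect them to part, yet they travel together. That is unexplained too. Both signals outlive a treatment that sensible chemistry says should remove them.

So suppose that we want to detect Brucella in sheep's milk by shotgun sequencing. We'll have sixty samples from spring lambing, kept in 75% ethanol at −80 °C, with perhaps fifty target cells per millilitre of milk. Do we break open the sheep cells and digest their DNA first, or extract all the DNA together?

Again we are tempted to judge a signal's fate by how harsh the treatment sounds. Ethanol is our bleach or detergent, and bacterial DNA is what supposedly cannot last once the enzyme goes in. Accept that, extract everything, and over 95% of your reads will typically be sheep. You could miss the infection altogether. For the microscopist survival is a nuisance, but we can use it.

Host depletion can work after ethanol storage, even at these numbers, so choose it first. Pellet four millilitres at 16,000 × g, take off all the liquid, resuspend in 200 microlitres of PBS and use HostZERO. The evidence is narrow, so check on split samples, spiked before preservation, that the target's share rises and clearly beats unspiked milk. And sequence your kit blanks, because a surge of Pseudomonadaceae may have come out of the box.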